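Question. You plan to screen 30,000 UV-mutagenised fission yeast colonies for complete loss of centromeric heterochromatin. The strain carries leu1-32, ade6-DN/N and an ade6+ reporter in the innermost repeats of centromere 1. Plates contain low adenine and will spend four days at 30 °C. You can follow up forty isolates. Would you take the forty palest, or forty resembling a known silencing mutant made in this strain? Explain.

Model answer. Taking the palest assumes that an indirect signal reaches its extreme when the process behind it is abolished. Yet genetic background can leave a complete null partway along the scale. Anything beyond that point owes its appearance to something else, so selecting extremes can enrich for the wrong defects.

The relevant background here is the endogenous ade6 allele. With the nearby otr1R::ade6+ reporter, clr4∆ is almost white in ade6-m210 cells but can be distinctly pink in ade6-DN/N cells, despite having no H3K9 methylation. Chaperone and transcription mutants can be whiter, for unknown reasons, as can cells that have silenced a pigment gene. The forty palest might thus exclude the intended class. Findings vary between laboratories, and at this different insertion site the risk is only a suspicion.

I would take the second approach, and first test the suspicion by plating the parent beside clr4∆ with the same reporter and ade6 allele, under screening conditions. If clr4∆ is pink, I would pick matching pinks and leave both reds and near-whites. After restreaking beside the controls, I would measure H3K9me2 by ChIP at native dg repeats and subtelomeric tlh, relative to act1. A clr4∆-like mutant should fall to background at both.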